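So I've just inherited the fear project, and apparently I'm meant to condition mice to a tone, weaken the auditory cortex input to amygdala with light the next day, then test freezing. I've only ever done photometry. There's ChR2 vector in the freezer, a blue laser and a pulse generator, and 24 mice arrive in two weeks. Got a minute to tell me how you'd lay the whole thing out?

I'd start with 900 light pulses at 1 Hz to induce long-term depression (LTD) at the cortical terminals in lateral amygdala. ChR2 follows that rate easily. Allow about three months.

Check that your vector isn't Cre-dependent, order a matching fluorophore-only control, and confirm your animal approval covers everything. Use four mice as a pilot, then ten per group. After a week's acclimation, inject about 300 nl into each auditory cortex and implant 200 µm fibers above both lateral amygdalae, starting near AP -1.7, ML ±3.4 and DV -3.6 mm from bregma. Wait four to six weeks for expression.

In the pilot, check placement and borrow an electrophysiologist to record light-evoked field potentials in awake mice for 30 minutes before and an hour after induction. Low-frequency trains weaken some pathways in awake animals and do little in others, so unchanged freezing could just mean you never got LTD. Compare against an earlier session with test pulses alone, since responses drift. If there's no depression, try other frequencies or longer trains before conditioning the main groups.

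Habituate the mice to handling and cables for three days. On day one, give three 20-second tones (5 kHz, 75 dB), each ending with a two-second, 0.5 mA shock, about two minutes apart. On day two, give both groups the train you validated in a neutral cage without tones, using 2 ms pulses at about 10 mW per tip. Measure power with the laser on continuously, wear goggles, and check the pulses with a photodiode. On day three, play four tones in a new context and score freezing blind, before and during each. Finish with histology on everyone, using exclusion rules you set beforehand.

You're looking for less tone freezing in the ChR2 group. The effect may be partial because auditory thalamus also carries the tone, so avoid stronger training, which could mask it. If LTD works but freezing holds, try targeting both inputs. If you only need to know whether the pathway is required for recall, inhibiting it during the test with eOPN3 is more direct.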